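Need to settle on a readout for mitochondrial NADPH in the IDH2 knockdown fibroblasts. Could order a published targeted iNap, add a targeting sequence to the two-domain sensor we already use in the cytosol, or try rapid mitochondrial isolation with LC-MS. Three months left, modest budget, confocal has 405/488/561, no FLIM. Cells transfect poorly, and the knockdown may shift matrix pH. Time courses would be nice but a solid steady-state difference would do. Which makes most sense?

I'd order the published mitochondrial iNap and its nonbinding control, iNapc, and deliver both by lentivirus. It suits your 405 and 488 lasers, and the control lets you correct for pH. Check that the variant's affinity suits the matrix, where the lower-affinity iNap3 is the usual choice.

1. Spend the first month making pools, subcloning into a lentiviral vector if needed. Use a selection marker different from any on your knockdown, and aim for modest expression. Transduce before knocking down if you can, so both groups share a parent population.
2. Confirm localisation with a red mitochondrial dye. Excite sequentially at 405 and 488 nm, collect at about 500 to 550 nm, and calculate the background-subtracted 405/488 ratio. Include untransduced cells to measure autofluorescence.
3. Image iNapc in parallel under every condition and normalise to it. The 488 signal is pH sensitive, so a matrix pH shift could otherwise pass for an NADPH change.
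4. Check that the sensor responds, starting with a few hundred micromolar diamide, which should lower the corrected ratio.
5. Use the second month for at least three independent experiments with roughly 30 cells per condition, treating experiments as your replicates. That leaves a month for repeats or a rescue.

Add a peroxide challenge and recovery time course even if steady state is your priority. Other matrix enzymes can maintain resting NADPH, so an IDH2 defect may only appear under demand.

Retargeting your two-domain sensor could consume the three months, because import, folding and affinity all need validating. I'd consider it only if someone has already shown that it works in the matrix. If you do try it and it has a long flexible linker, build a version with about 30 linker residues alongside the original, since a linker that works in the cytosol can prevent mitochondrial targeting. The right length may differ between sensors, so check both localisation and NADPH response.

Rapid isolation with LC-MS is the fallback if the pH shift overwhelms the correction and you have a facility already measuring NADPH. It usually needs a mitochondrial affinity tag and many cells, NADPH oxidises during handling, and it reports the total pool rather than the free NADPH that iNap sees.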